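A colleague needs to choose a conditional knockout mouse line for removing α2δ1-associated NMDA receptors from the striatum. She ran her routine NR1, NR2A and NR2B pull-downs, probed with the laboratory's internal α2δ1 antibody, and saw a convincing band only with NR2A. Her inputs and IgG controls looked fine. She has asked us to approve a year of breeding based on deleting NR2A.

The empty NR1 lane stands out, because assembled NR2A receptors contain NR1. Her antibody may see one α2δ1 pool and miss others, so deleting NR2A could leave associated receptors behind. Evidence for this effect is limited, and differing glycosylation is only a possible explanation, but checking is cheap. Before breeding, she should run replicate blots of every reduced precipitate with α2 N-terminal and δ1 antibodies, including input and IgG. If both reproducibly exceed IgG with NR2B, her design must change. She should set NR2B aside only if every probe is negative despite efficient capture.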